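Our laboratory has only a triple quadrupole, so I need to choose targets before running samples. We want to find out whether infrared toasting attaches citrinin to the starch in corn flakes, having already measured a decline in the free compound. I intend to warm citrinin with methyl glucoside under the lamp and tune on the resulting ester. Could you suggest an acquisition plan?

Change the tuning material first. That mixture may lose plenty of citrinin yet offer no conjugate to tune on, which could wrongly persuade you that starch does not bind it.

1. Dry 200 µL of 1 mg/mL citrinin onto 100 mg moistened soluble starch. Heat it uncovered for an hour at 140 °C, along with starch-only and citrinin-only vials.
2. Release small sugar conjugates using 100 µL thermostable α-amylase in 2 mL water at 95 °C for 30 minutes.
3. Combine 200 µL supernatant with 800 µL acetonitrile, spin, and bring to 40% acetonitrile with water.
4. In positive mode, collect product-ion scans of 369.2 and 531.2. These are the mono- and disaccharide conjugates after both water and CO₂ have left. A method aimed at the intact ester would see almost nothing.
5. Optimize 369.2 → 207.1 first, allowing for several isomers ahead of citrinin, then examine digests of your lamp-heated starch.

The assignments are not firmly established, and unit resolution adds uncertainty. Check them by heating 20 µg citrinin dry with 200 µg glucose at 160 °C for 10 minutes. Substituting ¹³C₆-glucose should move 369 to 375.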